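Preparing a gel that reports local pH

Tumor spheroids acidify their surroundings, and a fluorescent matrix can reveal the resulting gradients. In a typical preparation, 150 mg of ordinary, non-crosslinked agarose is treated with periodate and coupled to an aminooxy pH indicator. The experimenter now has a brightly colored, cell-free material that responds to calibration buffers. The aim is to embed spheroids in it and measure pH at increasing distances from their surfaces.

Brightness does not establish attachment. Only chain ends are labeled, and free dye can supply a substantial share of the signal after weeks in water, even when the washes look clean.

Purify the polymer by dissolving it. Working away from light on solvent-resistant filters, rinse with 100 mL water, 150 mL acetone and 5 mL DMSO. Dissolve fully in 20 mL DMSO, then add acetone until precipitation ends. Collect the solid, rinse with 100 mL acetone and leave it overnight in another 200 mL. Filter, rinse with 50 mL water and 100 mL acetone, and air-dry for two days. This treatment is unsuitable for crosslinked agarose or attached enzymes.

Mobile dye should now be undetectable, but experience covers few dyes, so measure fluorescence recovery after photobleaching in a recast gel. Bleach several 10 µm spots and watch each for about 500 seconds, extending one to 1–2 hours. Calculate R(t) = [I(t) − I₀]/[Ipre − I₀], using the intensities before (Ipre) and just after (I₀) bleaching. A water-washed control should recover. A plateau above zero in the purified gel calls for another purification round.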